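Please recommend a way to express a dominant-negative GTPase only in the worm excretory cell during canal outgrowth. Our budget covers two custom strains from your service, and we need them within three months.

I'd use both strains for single-copy insertions at the same site, one with the dominant negative and one with the wild-type GTPase as a control. Drive them with the 785 bp upstream of the T28H11.8 start codon, which gives detectable expression only in the excretory cell, from the threefold embryo onward. The usual choices, pgp-12 and glt-3, also express in other embryonic tissues, so short canals could reflect inhibition in other cells. Include introns, and put the fluorescent tag on the N terminus to preserve any C-terminal prenylation.

The main risk is timing. Outgrowth begins in mid-embryogenesis and continues through L1, and T28H11.8 comes on several hours after the cell is born, so it may miss lumen initiation. Before ordering, spend two weeks checking a reporter in whole embryos from comma stage through hatching, since specificity in larvae doesn't guarantee it in embryos. If it is too late or broad, screen other embryonic canal promoters the same way.

Dose is the other risk, because dominant negatives usually need to be in excess. If you can inject, test the tagged construct as arrays at about 5 and 25 ng/µl, which doubles as your expression check. If only the higher dose works, order integrated arrays instead. If carriers die as fluid-filled larvae, use low-dose extrachromosomal arrays, which mosaic animals can maintain.

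Place the order by week three, confirming the turnaround then, and ask for a background carrying a canal marker in another color to save a cross. Score canal length relative to body length in about 50 animals per strain, at hatching and again in late L1.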